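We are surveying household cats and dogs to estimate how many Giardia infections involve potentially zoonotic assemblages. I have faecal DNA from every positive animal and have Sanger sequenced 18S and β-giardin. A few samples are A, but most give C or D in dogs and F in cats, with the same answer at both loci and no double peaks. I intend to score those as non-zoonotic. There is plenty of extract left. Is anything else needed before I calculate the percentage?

Change those non-zoonotic entries to "undetermined" for now. A PCR can amplify just one assemblage from a mixed infection and still give a perfect trace. Both of your assays often miss B, so their agreement cannot exclude it.

Run glutamate dehydrogenase (GDH) on every extract, including the concordant ones. It may fail in most samples, but it can uncover B that the others missed. Triose-phosphate isomerase or assemblage-specific PCRs are sensible additions. The evidence for these biases is limited and they may vary with primers, so challenge your panel with known mixtures containing a little A or B.

Keep every assemblage seen, treating disagreement as probable co-infection and repeating surprises. Score "yes" for reliable A or B at any locus, even if two others disagree. Score "no", meaning none detected, only after assays able to reveal both A and B in mixtures have worked. A failed GDH reaction leaves the animal undetermined.

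Finally, divide the "yes" animals by all infected animals tested. Present that as a minimum, with the undetermined count beside it.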